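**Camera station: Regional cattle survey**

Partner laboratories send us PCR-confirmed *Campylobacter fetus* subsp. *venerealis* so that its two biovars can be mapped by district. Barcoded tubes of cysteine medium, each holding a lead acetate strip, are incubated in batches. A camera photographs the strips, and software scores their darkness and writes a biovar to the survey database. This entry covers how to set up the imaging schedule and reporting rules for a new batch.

1. Schedule a day-five image as well as the usual 72-hour one, and make the software export early negatives as "pending". Around 20% of intermedius isolates need longer than three days or never stain the strip. A camera cannot record a stain that has yet to form, but the later image catches most of them.
2. Hold batches sealed and microaerobic at 37 °C, with an uninoculated tube in each. Block export if that tube's strip darkens, since late signals could then reflect contamination.
3. Assign intermedius to blackening in either image, because slow H₂S production counts equally.
4. Route tubes that are negative twice to the L-cysteine transporter PCR, which identifies the stragglers. Let its product decide the entry (714 bp for intermedius, 310 bp for venerealis), and retain the strip score alongside it.
5. Store the method and elapsed time with each call. Otherwise, districts whose tubes were read early may falsely appear richer in venerealis.
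6. Compare both images with PCR in your first batches. Evidence for the five-day endpoint is limited, and it does not cover other media or longer incubation.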